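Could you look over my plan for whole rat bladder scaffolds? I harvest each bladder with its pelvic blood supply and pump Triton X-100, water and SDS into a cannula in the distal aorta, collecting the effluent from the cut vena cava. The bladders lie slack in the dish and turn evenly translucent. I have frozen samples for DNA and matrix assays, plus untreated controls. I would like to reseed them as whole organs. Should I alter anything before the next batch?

Keep your setup and leave the bladders whole. Trouble arises when detergent is pumped through the ureters into the lumen and has only the urethra as an exit. The organ then fills, retains more DNA and loses matrix, and the remedy is to cut off the apex. Your detergent enters through the aorta and leaves through the veins, so you are not inflating the lumen. Removing the apex would only sever vessels and spoil the organ you want.

Go ahead with the standard checks.

1. Record flow and arterial line pressure, and watch for leaks, bubbles and patches that stay opaque.
2. Rinse thoroughly through the same cannula to remove SDS.
3. Stain sections from the dome, body and neck with DAPI, looking for any remaining nuclear material.
4. Measure DNA against the usual limit of 50 ng per milligram of dry tissue.
5. Compare collagen, glycosaminoglycans and wall thickness with your untreated controls.
6. Test a scaffold extract for cytotoxicity.

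If those checks pass, process the next batch the same way and begin reseeding.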